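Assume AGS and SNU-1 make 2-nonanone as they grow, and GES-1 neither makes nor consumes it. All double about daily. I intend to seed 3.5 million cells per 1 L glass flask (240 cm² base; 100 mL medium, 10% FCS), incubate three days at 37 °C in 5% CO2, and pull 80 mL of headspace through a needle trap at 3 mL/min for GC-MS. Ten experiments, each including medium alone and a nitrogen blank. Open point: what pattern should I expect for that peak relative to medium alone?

The needle trap samples gas, while the cells release 2-nonanone into 100 mL of liquid, so the first consideration is how much reaches the headspace. This ketone has a high boiling point but is only sparingly soluble in water, with an air-to-water concentration ratio of roughly a few hundredths at 37 °C. With about nine volumes of gas per volume of medium, something like a tenth to a quarter should be in the gas, or somewhat less after binding to serum. Every culture shares the same medium, volume and temperature, so that fraction scales the peaks without changing their order. The 80 mL draw takes about 27 minutes and removes under a tenth of the headspace, again equally across flasks.

Growth should also be adequate. Three doublings give roughly 28 million cells, or about 120,000 per cm² for the adherent lines, so they may approach confluence near the end. SNU-1 grows in suspension and would reach only about 280,000 per mL. The medium can support those numbers, and even with the flask closed to retain volatiles, its roughly 7 mmol of oxygen far exceeds three days' demand.

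Medium alone may well give a small peak, since serum and culture materials can contribute ketones. That background is also present in the cell flasks, and production adds to it. The nitrogen blank shows what comes from the sampling and analytical system.

I should therefore expect AGS and SNU-1 to give larger 2-nonanone peaks than medium alone, GES-1 to match medium within experimental scatter, and the nitrogen blank to show little or nothing. The assumptions do not fix the size of the increases or which cancer line will be higher. I will compare each line with its own experiment's medium control, using the ten paired differences to estimate net release.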